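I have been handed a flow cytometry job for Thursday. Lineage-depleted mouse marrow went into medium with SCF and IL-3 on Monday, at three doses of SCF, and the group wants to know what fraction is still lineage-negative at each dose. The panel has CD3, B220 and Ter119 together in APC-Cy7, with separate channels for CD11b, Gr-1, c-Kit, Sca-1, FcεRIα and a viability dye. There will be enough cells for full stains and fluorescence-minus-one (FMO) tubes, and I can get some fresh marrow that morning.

I will set each lineage boundary on an FMO made from the same culture, since that accounts for the autofluorescence and spillover that matter in these samples.

Is there any reason to distrust it? There would be in an older IL-3 culture. Mast cells can be substantial by two weeks and dominant by three or four, and they bind antibodies nonspecifically, apparently through their granules. They then form a dim smear that an FMO cannot predict, because it lacks the antibodies that stick. For such cultures I would add heparin and gate on the full panel with matched isotypes replacing the lineage antibodies.

But Monday to Thursday is three days. These cells will not have had time to build up a mast cell population. The error is roughly the mast cell fraction times the share crossing the gate, so here it should be negligible. The usual procedure will do.

1. I will divide each culture into a full stain and the FMOs for the pooled lineage channel, CD11b and Gr-1, keeping cell numbers equal.
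2. I will apply the viability dye and Fc block, then stain and wash all tubes alike.
3. I will compensate with single-stain controls and select live single cells.
4. I will place each boundary just above the negative population in its FMO and copy it to the matching full stain.
5. I will confirm that true positives in fresh marrow clear those boundaries.
6. I will divide the number of cells below all three boundaries by the number of live single cells, and report that percentage for each SCF dose.

FcεRIα is already in the panel, so I can list lineage-negative cells with and without it at no extra cost. Thursday's run needs no heparin titration or isotype-based gate.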